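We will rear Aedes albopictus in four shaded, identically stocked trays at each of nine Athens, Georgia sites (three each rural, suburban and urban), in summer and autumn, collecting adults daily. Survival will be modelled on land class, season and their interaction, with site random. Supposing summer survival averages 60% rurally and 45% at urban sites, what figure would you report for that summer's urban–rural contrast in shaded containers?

Land class belongs to the site, so this contrast rests on three urban and three rural sites, although each class has twelve trays. Treating those trays as independent would overstate precision. The random site effect already accounts for that clustering, however, and with equal stocking and equal tray numbers, averaging by tray or by site gives the same means. The small number of sites affects the width of the interval and gives no reason to adjust the estimate.

I would report that summer survival to adulthood in shaded containers was 15 percentage points lower at urban than at rural sites, 45% against 60%. That is a survival ratio of 0.75, or a 25% relative reduction, and corresponds to an odds ratio of about 0.55.

Because the model includes an interaction, extract the urban–rural contrast specifically for summer, on the probability scale. Its 95% confidence interval should come from the fitted model, since the two averages alone cannot supply it.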